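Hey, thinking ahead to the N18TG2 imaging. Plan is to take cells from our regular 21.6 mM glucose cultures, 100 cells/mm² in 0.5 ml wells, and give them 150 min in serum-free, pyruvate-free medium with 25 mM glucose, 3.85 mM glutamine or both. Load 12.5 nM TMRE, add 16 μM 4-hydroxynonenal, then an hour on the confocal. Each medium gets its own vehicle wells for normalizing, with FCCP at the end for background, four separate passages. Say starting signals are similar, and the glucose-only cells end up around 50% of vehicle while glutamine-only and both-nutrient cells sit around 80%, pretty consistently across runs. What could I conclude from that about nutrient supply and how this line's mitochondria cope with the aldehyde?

You could conclude that glutamine helps these cells maintain mitochondrial membrane potential during an acute HNE challenge, and that glucose alone supports it less well. With glutamine present, adding glucose gives no evident extra benefit.

At 12.5 nM, TMRE should be non-quenching, so a lower signal after FCCP subtraction indicates depolarization. Similar starting signals and separate vehicle wells mean the gap reflects the response to HNE, and consistency over four passages makes it convincing.

I did wonder about 25 mM glucose, which is roughly five times the blood level. But if that load were driving the sensitivity, the both-nutrient cells should fare worse than the glutamine-only cells, and both sit at 80%. Your glucose-only and both-nutrient wells also have identical glucose, close to what the cells grew in, so the step from 50% to 80% belongs to glutamine.

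It could be feeding the TCA cycle through α-ketoglutarate, supporting glutathione for HNE clearance, or both. I'd report the protection as the finding and offer those as possible mechanisms.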